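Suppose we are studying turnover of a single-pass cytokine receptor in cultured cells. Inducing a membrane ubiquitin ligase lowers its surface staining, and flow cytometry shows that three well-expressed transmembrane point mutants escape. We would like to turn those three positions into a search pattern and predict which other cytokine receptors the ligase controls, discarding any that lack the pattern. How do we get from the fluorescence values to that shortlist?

Discarding receptors assumes that the three residues are required, so work out which measurement could show that.

Let B be the geometric mean fluorescence of untransduced cells, M that of receptor-bearing cells without ligase, and P that with ligase. On a log scale, the signal starts log M − log B above background and ends log P − log B above it. The fraction lost is therefore

S = 1 − (log P − log B)/(log M − log B).

Each S belongs to an entire construct. A point mutant removes one side chain, introduces another and retains all the neighbors. Low S shows that this combination resists, without isolating the loss of the original residue. In at least one ligase-substrate pair, point mutants resist while a featureless segment stays fully susceptible, which is reason to check this receptor.

A true requirement predicts that other constructs lacking the residue will also resist. The test follows from that prediction.

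1. Replace the segment with equally long polyvaline, holding the flanks constant. Scan five outer and three inner flanking residues too, since a dependence may lie there. Hits on one helical face are merely suggestive.

2. Define resistance with a receptor that keeps its anchor but lacks the ubiquitin-accepting tail.

3. Measure S for that control, wild type, polyvaline and one escaping mutant after two days with and without ligase, using 500 ng/ml doxycycline for a doxycycline-inducible construct.

4. Susceptible polyvaline contradicts the prediction for every changed residue. If it reaches the surface but resists, verify that another ligase acts on it, then add candidates back. Even a sixth of normal downregulation can be a meaningful rescue. Poor expression decides nothing and calls for another scaffold.

5. Native valines were never removed, so hits there remain open. Try polyleucine first, although it is unproven.

Build the pattern from residues supported by replacement and rescue. Until then, report three substitutions that impair downregulation and keep receptors lacking the pattern on your shortlist.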